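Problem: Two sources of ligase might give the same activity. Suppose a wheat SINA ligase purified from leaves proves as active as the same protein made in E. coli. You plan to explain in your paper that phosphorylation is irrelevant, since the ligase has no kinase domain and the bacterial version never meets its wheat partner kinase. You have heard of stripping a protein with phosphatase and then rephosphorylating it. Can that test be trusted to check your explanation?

Without it, you could be comparing two phosphorylated proteins. Arabidopsis SINA2 from E. coli already bears Ser/Thr phosphate. Lambda phosphatase sharply cuts its phospho-signal and activity, and its kinase CDKG1 substantially restores both. The wheat ligase could respond differently, but a paired loss and recovery is sound evidence that phosphate supports activity in vitro. A claim that phosphate is indispensable calls for site mutants as well.

Reserve some of each preparation. Treat more with lambda phosphatase for two hours at 30 °C, alongside an enzyme-free mock. Remove or inhibit the phosphatase, then incubate part with the partner kinase and ATP for one hour at 30 °C, including a kinase-dead control. Compare equal amounts by phospho-Ser/Thr blot, total ligase blot and ubiquitination assay, confirming that the kinase is not being ubiquitinated.

If the phosphate disappears and activity holds, your explanation gains support. If both decline and return in both preparations, write that phosphorylation supports the ligase from either source, and report dephosphorylated protein as the baseline.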